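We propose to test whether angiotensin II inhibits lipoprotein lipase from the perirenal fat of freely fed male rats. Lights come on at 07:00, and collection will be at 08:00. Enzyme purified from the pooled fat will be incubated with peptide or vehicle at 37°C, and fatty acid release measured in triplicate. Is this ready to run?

The early collection caught my attention, because living samples can retain a donor's physiological state and respond accordingly many hours later. In perirenal explants, angiotensin II lowers the lipase's mRNA when fat is taken six hours after lights-on, but not at lights-on, even from fed rats. The likely reason is a daily change in phospholipase C β4, which relays the signal inside cells.

That false negative requires cells that receive a signal and alter their gene expression. Your tubes contain purified enzyme, so the receptor, relay and nucleus are all gone. Any inhibition must come from the peptide acting directly in the reaction.

Go ahead at 08:00. Put equal amounts of the preparation in each tube, measure rates while release is linear, and report the result as a test of direct enzyme inhibition.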